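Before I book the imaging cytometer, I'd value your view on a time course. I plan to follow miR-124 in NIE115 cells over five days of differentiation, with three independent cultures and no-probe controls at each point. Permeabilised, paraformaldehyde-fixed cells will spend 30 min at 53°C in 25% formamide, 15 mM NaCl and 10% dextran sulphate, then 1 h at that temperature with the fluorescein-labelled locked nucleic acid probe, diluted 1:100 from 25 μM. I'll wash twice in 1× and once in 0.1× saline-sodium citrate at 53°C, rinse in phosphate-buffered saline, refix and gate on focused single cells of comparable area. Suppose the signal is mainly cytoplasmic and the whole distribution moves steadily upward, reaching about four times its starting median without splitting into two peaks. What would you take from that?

The main alternative to consider is that the probe binds something else that accumulates during differentiation. Your no-probe controls measure autofluorescence, but cannot reveal that binding, and a cytoplasmic pattern would also fit ribosomal RNA. However, 250 nM probe at 53°C in formamide and low salt, followed by a 0.1× wash at that temperature, is stringent. It strongly favours a fully matched locked nucleic acid duplex over partial matches and loose sticking. To explain your result, the surviving background would have to dominate the signal and rise about fourfold in cells of similar area. That is unlikely, while a rise in miR-124 fits neuronal differentiation well. A scrambled probe at the first and last points would be a cheap confirmation.

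Changes in cell size or retention of small RNA could also shift the intensity. Your area gate limits the first, and although paraformaldehyde lets some miRNA escape, identical processing should lose a broadly similar fraction each day. Either could nudge the ratio, but neither is likely to produce a steady fourfold climb. Autofluorescence may increase too, which your matched controls will show directly.

Provided those controls stay low, I would take this as a progressive increase in miR-124 per cell across the gated population, with a location consistent with the mature miRNA. The movement of the whole distribution favours a graded, broadly shared response over a small subset switching on strongly, although snapshots cannot trace any one cell's course. Subtract each day's no-probe median and report the change as relative fluorescence, since it need not equal an exact fold change in copy number. I would go ahead and book the instrument.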